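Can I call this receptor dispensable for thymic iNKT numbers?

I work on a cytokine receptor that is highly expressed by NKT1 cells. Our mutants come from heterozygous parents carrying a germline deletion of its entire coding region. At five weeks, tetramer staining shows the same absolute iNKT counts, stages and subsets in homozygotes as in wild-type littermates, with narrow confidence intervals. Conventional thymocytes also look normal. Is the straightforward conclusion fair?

Yes. Normal counts can deceive when a driver such as PLZF-Cre removes a gene partway through development, because some cells escape and others mature on protein made earlier. Your homozygotes inherited no coding region, so their iNKT precursors never made the receptor, and there is no deletion timing to work out.

Plot the counts per mouse, give the genotype differences with their confidence intervals, and state that the receptor is not required for normal thymic iNKT numbers, stages or subsets at this age under steady-state conditions.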